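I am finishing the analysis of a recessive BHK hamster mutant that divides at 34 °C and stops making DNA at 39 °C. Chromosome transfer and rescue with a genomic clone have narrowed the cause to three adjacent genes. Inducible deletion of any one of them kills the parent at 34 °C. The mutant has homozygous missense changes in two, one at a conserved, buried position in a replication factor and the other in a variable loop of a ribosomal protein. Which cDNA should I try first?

Put the wild-type replication factor cDNA into the mutant and test growth at 39 °C. A conserved, buried substitution in an essential protein is the conventional first choice, and this one also fits the failure of DNA synthesis.

That preference can mislead when the candidates include genes that cells need only in the heat. Complete loss of such a gene causes temperature sensitivity, so an exome-wide search must retain truncations and cannot penalize dispensability at 37 °C. Your deletions, however, were tested in the parent at the permissive temperature. All three genes are already required at 34 °C, so the responsible protein must still work there, and you can rank the variants in the ordinary way.

Run empty vector and the mutant cDNA alongside, aiming for expression near the native level because an excess of a partly active protein can rescue. Look for restored DNA synthesis, morphology and colony formation with the wild-type version alone. If it is expressed but does nothing, try the ribosomal protein next.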